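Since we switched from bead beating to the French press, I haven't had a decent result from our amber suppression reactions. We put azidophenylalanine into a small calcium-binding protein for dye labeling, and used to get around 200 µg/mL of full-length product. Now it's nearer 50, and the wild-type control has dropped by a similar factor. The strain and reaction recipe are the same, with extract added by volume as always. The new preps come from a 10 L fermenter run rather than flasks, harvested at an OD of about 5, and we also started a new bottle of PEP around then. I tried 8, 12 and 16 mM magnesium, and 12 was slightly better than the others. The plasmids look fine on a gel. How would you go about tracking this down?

Since wild type fell equally, the problem is general expression, so troubleshoot with that or GFP and save your azidophenylalanine. I'd suspect the new extract first, but the press, culture and PEP all changed together.

- The extract may be more dilute, which adding by volume would hide. Compare old and new by Bradford and match the final protein, typically 10 to 15 mg/mL. If it's dilute, resuspend at about 1 mL buffer per gram of cells.
- The fermenter cells may be less active. OD 5 is fine if growth was still exponential, so check the growth, oxygen and pH logs. Try harvesting at OD 3 and chilling quickly, since 10 L cools slowly.
- The PEP may be degraded, unneutralized or a different salt. Check the formula weight and make a fresh stock at pH 7.
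- The press may be heating the lysate. Prechill the cell and make one slow pass, collecting on ice.

Start by crossing old and new extract with old and new PEP at 12 mM magnesium, plus a protein-matched reaction. Borrow working reagents if yours are gone. Further magnesium tuning is unlikely to recover fourfold.

If the fault follows the extract even at matched protein, split both flask and fermenter pellets between beads and press. Meanwhile, flasks and bead beating should keep your labeling going.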